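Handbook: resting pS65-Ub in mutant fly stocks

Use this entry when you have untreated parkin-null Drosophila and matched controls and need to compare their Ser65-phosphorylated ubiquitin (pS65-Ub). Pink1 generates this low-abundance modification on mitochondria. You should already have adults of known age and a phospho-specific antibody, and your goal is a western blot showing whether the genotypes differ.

1. Put 5–20 intact, age-matched flies into 180 µL of cold RIPA containing protease and phosphatase inhibitors. Starting in detergent matters most. The mutant's signal resides on swollen, damaged mitochondria that probably behave abnormally during isolation, so purifying mitochondria can conceal most of the increase.
2. Give three 10-second pulses with ceramic beads, chilling in between, then allow 10 minutes on ice. Membranes must dissolve before anything is thrown away.
3. Spin for 5 minutes at 21,000 × g, respin 90 µL of supernatant for 10 minutes, and save 50 µL. This removes insoluble debris.
4. Run 30 µg in LDS buffer and correct for loading with a total-protein stain. ATP5A is a poor guide because the damaged organelles are depleted of it.
5. Run Pink1-null lysate alongside to identify nonspecific bands. Expect strong specific signal from parkin nulls and almost none from young controls.
6. Before trusting any fractionation, compare all its pellets and supernatants with total lysate for each genotype, because where the missing signal goes is still unknown.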